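# Gini importance leaves larger consensus shortlists than SHAP at similar accuracy

When shortlisting gut microbiome biomarkers with random forests, it is tempting to replace Gini importance with the more principled SHAP. But if you cut each ranking at its knee and keep only features selected in every split, SHAP gives consistently smaller lists. For functional annotations, they are often empty from the first round, when Gini's are not. AUC does not differ significantly, so it will not warn you.

The cause isn't established, and a larger list does not prove that the biomarkers are truer.

The pattern holds for both annotations and taxa in shotgun case-control cohorts of up to a few hundred people. Start with Gini in similar work, but don't assume its advantage extends to much larger cohorts, boosted trees, other cutoffs or mixed categorical and continuous predictors. SHAP remains fine when only accuracy matters.

This procedure works:

1. Make ten 80/20 train/test splits and fit 20 forests within each training set.
2. Use Gini importance (`feature_importances_` in scikit-learn) rather than SHAP, averaging over the 20 forests.
3. Sort the averages in descending order and keep features above the knee.
4. Refit on the survivors for up to five rounds, saving each round's lists and median AUC. The first round removes by far the most, and sizes change little after the second.
5. At the round with the best median AUC, report features kept in all ten splits, in at least eight, and at least once. Compare AUC with the unpruned model's, since pruning improves it for functional annotations but can lower it for taxa.

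Even Gini can leave a tiny list with good accuracy. In cirrhosis functional profiles, pruning keeps a handful of annotations without losing AUC, while the per-feature test limma, usually the stricter selector, finds hundreds. One possible, unproven explanation is that easily separated classes let a few features sustain accuracy while other informative ones are discarded, although limma may simply be counting many correlated annotations. If your list is tiny, fit a forest on only the features dropped since round one. If its held-out AUC stays high, try an earlier round's list first.

Results on Gini versus SHAP differ between labs, so check this on your own data. Compute both from the same first-round forests and count unanimous features, at each metric's knee and at a matched list size. Gini favors features with many distinct values, so confirm that its extra features are not merely those.

Unless that check contradicts it, build your consensus shortlist with Gini.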